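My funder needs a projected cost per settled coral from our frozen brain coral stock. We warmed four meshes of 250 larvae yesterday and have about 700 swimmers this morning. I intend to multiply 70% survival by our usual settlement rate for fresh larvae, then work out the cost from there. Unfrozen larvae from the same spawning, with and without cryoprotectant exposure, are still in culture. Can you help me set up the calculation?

First establish what those swimmers are. Vitrification and warming can apparently divide a larva into several pieces that swim and look normal. Your projection would credit each with a whole larva's prospects, and could make settlers seem much too cheap. Few species have been examined, so check yours today.

At 24 hours, recount from video, omitting anything misshapen, motionless or merely rotating. Sample about 100 qualifying swimmers without regard to size, and do likewise for both unfrozen groups. Photograph them with a micrometer in shallow wells, keeping the water surface flat. Halve each fitted ellipse's major and minor axes to get b and c, then compute V = (4/3)πb²c.

If the histograms and medians match, the recount over 1,000 is a reasonable survival estimate. If only the thawed group is much smaller, present it as swimmer yield, give the median volume ratio, and explain that whole-larva survival could be far lower.

Small swimmers may still settle, so test settlement on thawed material in either case. Then divide cost per mesh by the settlers actually obtained per mesh.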